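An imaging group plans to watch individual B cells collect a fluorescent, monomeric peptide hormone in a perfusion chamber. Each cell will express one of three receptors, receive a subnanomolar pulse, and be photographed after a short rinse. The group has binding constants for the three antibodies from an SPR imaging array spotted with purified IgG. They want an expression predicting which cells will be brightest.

Let θ be the occupied fraction of receptors at hormone concentration C. For independent sites,

dθ/dt = kon × C × (1 − θ) − koff × θ.

At equilibrium, θ = C/(C + KD), where KD = koff/kon. Rinsing for time t removes free hormone, so a cell with N sites gives

S = background + a × N × [C/(C + KD)] × exp(−koff × t),

where a is the brightness per molecule.

Both binding constants here belong to the membrane receptor. Inserting the array's values assumes that they survive the change of format. Neither monomeric antigen nor equal N guarantees this, and even the order of clones can reverse. Such reversals are sparsely documented and unexplained, so measure the terms directly.

First, fix N by selecting B cells with matching anti-immunoglobulin Fab staining. Next, titrate hormone to saturation with identical rinses, subtracting the signal of a nonbinding receptor. Dividing by the plateau gives relative occupancy. Finally, perfuse excess unlabeled hormone and fit the decay, corrected for bleaching, to obtain koff and the half-life, 0.693/koff. Predict brightness from this cellular titration and decay, even where the array disagrees.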